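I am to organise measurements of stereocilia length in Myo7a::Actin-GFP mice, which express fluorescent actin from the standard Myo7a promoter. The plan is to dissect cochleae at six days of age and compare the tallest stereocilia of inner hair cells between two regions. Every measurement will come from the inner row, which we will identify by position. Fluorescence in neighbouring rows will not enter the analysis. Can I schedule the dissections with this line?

The question for me is whether this promoter works in the particular cells I will measure. It causes trouble when an experiment needs outer hair cells. In these mice at six days, outer cells express weakly at the apex, occasionally in the middle turn and essentially never at the base. MYO7A antibodies stain hair cells in every turn, which makes it easy to expect more from the promoter than it delivers. For an outer cell project, I would score both cell types turn by turn before committing.

My measurements, however, all come from neonatal inner hair cells, and those express clearly in this very line at this very age. Whatever keeps the outer cells dim, it removes nothing from my sample. The few that do glow are harmless too, since I select the inner row by position and do not need the label to be exclusive.

I have no reason to add a coverage survey or change drivers. I will schedule the day-six dissections, collect image stacks through the inner hair cell bundles and measure their lengths as planned.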